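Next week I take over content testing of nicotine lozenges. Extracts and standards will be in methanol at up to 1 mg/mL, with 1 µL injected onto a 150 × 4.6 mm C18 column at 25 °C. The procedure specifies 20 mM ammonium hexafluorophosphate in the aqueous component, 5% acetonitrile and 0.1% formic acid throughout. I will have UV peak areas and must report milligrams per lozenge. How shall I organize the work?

The first thing I look at is the salt concentration. At 5 mM hexafluorophosphate, 1 µL of 1 mg/mL nicotine in methanol gives distorted peaks that shift in shape between runs, despite being under 0.1% of the void volume. With that eluent I would need more salt, mobile phase as the diluent, or a 0.5 µL injection.

This procedure already uses 20 mM, where the same injection gives a well-shaped peak. Nobody has settled why the lower concentration misbehaves, but my decision does not depend on the explanation. I can keep the methanol and the full microliter, and work in the usual order.

1. I will prepare the eluent as specified and equilibrate the column at 25 °C until the baseline is steady.
2. I will inject a methanol blank to see that nothing interferes where nicotine elutes.
3. For system suitability, I will inject the highest standard repeatedly and overlay the traces, confirming shape and area. I expect a retention factor near 6, calculated as (retention time − dead time) / dead time. A matching set in mobile phase completes the ordinary check on my column.
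4. I will run the calibration standards and fit area against concentration.
5. I will inject the extracts at the same volume and read their concentrations from the line, making sure that they fall within its range.
6. I will multiply each concentration by the extraction volume and any dilution factor, then divide by the number of lozenges extracted.

Transferring every extract into mobile phase would add handling to prevent a fault that this eluent already prevents. Halving the injection would give away half my analyte for no benefit. If anyone later alters the eluent, column or injection, I will repeat the overlays. For next week, I am running the procedure as it stands.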